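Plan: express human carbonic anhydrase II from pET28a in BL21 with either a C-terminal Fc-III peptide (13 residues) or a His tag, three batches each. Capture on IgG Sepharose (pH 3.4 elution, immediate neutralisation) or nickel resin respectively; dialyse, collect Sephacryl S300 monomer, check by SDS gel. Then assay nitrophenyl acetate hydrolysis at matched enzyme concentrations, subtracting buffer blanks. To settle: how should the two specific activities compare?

Let's put the sizes on the board first. We are adding about 1.5 kDa to a 29 kDa enzyme whose zinc sits at the bottom of a cleft roughly 15 Å deep. Could the peptide block it or spoil folding? The C-terminus lies on the surface away from the cleft's mouth and tolerates fusions. To halve activity, this short hairpin would have to occupy the cleft half the time, and it has neither convenient reach nor any evident affinity for it. Badly folded material should mostly be lost before we collect monomer.

The acid step deserves more thought, since only one preparation sees it. At pH 3.4 the enzyme can partly unfold and release zinc, and zinc-free monomer would pass both our column and gel checks. So we compare rates. Exposure lasts perhaps a few minutes, and any released zinc largely travels into the same fraction. After neutralisation, with protein and zinc at roughly 10 µM and an association rate of roughly 10,000 to 100,000 per molar per second, rebinding takes seconds to minutes and is effectively irreversible at picomolar affinity. Refolding takes minutes to tens of minutes, while dialysis takes hours. Recovery should therefore win in a chelator-free buffer, and aggregation should mainly cost us yield.

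Does the assay hide differences? With a catalytic efficiency of roughly 2,000 per molar per second, 0.2 µM enzyme consumes about 2% of the substrate per minute. Spontaneous hydrolysis near neutral pH is roughly a tenth of that or less, and we subtract it. Initial rates will track active enzyme.

We should expect about equal specific activities, with a ratio near one and batch differences of roughly 10 to 20%. If the Fc-III preparation did come out low, adding a slight excess of zinc would be the first check before blaming the tag.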